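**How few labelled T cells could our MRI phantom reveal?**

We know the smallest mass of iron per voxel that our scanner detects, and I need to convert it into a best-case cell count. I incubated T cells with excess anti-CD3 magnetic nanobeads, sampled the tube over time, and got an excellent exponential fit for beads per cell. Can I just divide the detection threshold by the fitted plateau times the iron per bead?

**Best answer:** That could overstate the cells needed two- to threefold. One incubation can stall well below capacity with most beads still floating, perhaps because the good binders are a small fraction and get used up. Spin the cells down, replace the supernatant with fresh beads, and incubate another 30 minutes at 4°C. Repeat until washed cells gain no more iron beyond what antigen-negative controls gain. Three rounds is a sensible start, but the evidence covers few products, so measure each round. Then divide your threshold by that final iron per cell.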